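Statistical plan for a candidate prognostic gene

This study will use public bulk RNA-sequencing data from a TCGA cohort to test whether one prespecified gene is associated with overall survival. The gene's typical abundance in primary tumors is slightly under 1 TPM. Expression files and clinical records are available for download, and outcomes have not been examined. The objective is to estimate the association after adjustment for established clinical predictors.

At this abundance, standard quantifications of the same patients can correlate at only about 0.4 and support different conclusions. A single hazard ratio would conceal that dependence. Evidence on how often this occurs is limited, so we will assess it directly.

1. We will obtain GDC STAR values, designated primary, and legacy RSEM values from UCSC Xena. Both are already logged and will not be logged again.
2. We will retain patients whose primary tumors appear in both, matching aliquots where possible.
3. We will calculate Spearman and Pearson correlations and the proportion classified on the same side of the median, against a chance level of 50%.
4. Within the matched set, we will transform each source to z = (x − mean)/SD, because their log units are not comparable.
5. We will fit one continuous-expression Cox model per source, with identical patients, covariates and stratification.
6. We will publish both hazard ratios, confidence intervals and agreement statistics, identifying pipelines and releases.

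Estimates similar in direction and size will be described as robust to the processing tested. Differing conclusions will be described as processing-sensitive, with the primary estimate retained regardless of significance. Replication will require another cohort.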